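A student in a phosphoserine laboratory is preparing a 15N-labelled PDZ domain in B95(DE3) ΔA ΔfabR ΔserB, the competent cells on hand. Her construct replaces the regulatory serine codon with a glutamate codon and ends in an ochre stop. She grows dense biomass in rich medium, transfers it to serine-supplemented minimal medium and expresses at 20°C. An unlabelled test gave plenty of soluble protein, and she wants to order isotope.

**1. What is the standard approach, and where is its weakness?**

Transferring dense cells into labelled minimal medium saves isotope, but it can fail when phosphoserine is encoded at an amber codon in a host without release factor 1. Near-cognate tRNAs then fill the site with ordinary residues, so a generous yield can conceal mostly unphosphorylated protein. That combination calls for warm expression after low-density growth in complete labelled medium.

**2. Does that weakness affect this student?**

It does not. Her strain lacks release factor 1, but her gene contains no amber codon. Glutamate is delivered by its normal tRNA, and release factor 2 recognises the ochre stop. Her yield can be read in the ordinary way.

**3. What should she do next?**

She should repeat her procedure with isotope. She pellets the dense culture, resuspends it in 15N minimal medium, allows recovery and induces at 20°C. The cells still require serine, and unlabelled serine will dilute the label, especially at serine and glycine. A routine intact mass will check the product and its enrichment.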